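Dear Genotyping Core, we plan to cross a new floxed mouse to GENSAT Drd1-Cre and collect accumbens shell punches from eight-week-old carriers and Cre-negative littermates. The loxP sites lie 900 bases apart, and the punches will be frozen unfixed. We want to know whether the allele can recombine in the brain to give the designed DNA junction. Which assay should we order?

Most people would worry about fixation damaging the DNA in such small samples, but yours will never meet fixative.

More interesting is your reliance on a single marker to pick out a population, since markers often turn up outside their supposed owners. In Listeria, a PCR marker read as lineage I also occurs in lineage III, inflating the first group's count. Likewise, your driver can strip a floxed transcript from most shell D2 neurons. A claim of D1 selectivity would therefore need both cell types measured against Cre-negative tissue, with a germline null to reveal probe background.

You, however, are asking whether the allele recombines at all, and a correct junction from a D2 neuron answers that equally well. Order ordinary PCR on whole-punch DNA, with primers outside the loxP sites. Look for a product about 900 bases shorter than the littermates' band, and sequence it.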